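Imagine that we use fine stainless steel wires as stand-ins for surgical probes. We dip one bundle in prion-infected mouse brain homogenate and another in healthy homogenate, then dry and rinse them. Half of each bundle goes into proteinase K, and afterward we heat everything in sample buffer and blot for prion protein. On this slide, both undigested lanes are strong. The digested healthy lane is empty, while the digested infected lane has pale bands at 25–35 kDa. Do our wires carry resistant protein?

Yes, assuming our liquid homogenate controls digested normally. You learned to expect a drop of 6–8 kDa, but demanding it here would miss contamination. Prion protein digested while dried on steel can simply fade without moving. So compare the two bundles. The healthy wires lost a strong signal, which tells you that the enzyme worked and that steel alone does not protect normal protein. Whatever prion protein persists on the infected wires therefore counts, shifted or not. The evidence for this pattern is narrow and comes from beads, so run both bundles whenever you change carriers.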